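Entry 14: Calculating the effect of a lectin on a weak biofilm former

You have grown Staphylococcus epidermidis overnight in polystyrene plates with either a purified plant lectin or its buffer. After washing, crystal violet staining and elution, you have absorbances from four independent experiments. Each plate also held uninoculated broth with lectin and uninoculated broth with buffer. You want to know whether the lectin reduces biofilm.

Check first: Plot the raw readings of all four groups. Protein can leave more stain in a sterile well than in a culture, possibly because it coats plastic more freely without bacteria. If sterile lectin wells clearly outread lectin cultures, they cannot be those cultures' background. Subtracting them creates false inhibition, and setting negatives to zero only hides the error. Lower readings do not prove that subtraction is safe.

What to do: Blank both cultures against sterile broth with buffer. Test D, the lectin culture minus the buffer culture, across the four experiments. Separately report the interference I, sterile lectin minus sterile buffer. If anywhere from none to all of it persists in cultures, the effect lies between D − I and D, apart from sampling error.

Reading the answer: A D near zero means no detectable change in staining. Extra dye cannot explain a clearly negative D, but could explain a positive D smaller than I.

If doubt remains: Count viable attached cells or use microscopy, especially if buffer cultures barely exceed the blank and leave no room to detect inhibition.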